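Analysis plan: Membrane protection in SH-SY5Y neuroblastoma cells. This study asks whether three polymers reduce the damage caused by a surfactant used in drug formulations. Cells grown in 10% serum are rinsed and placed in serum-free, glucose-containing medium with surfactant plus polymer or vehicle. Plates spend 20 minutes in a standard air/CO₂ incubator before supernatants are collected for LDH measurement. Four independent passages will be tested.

The serum-free exposure will be used as designed. Omitting serum is a concern when neuroblastoma cells undergo prolonged hypoxia with glucose, where it can largely prevent injury, apparently by reducing the ATP used for translation. Such work calls for full serum and a pilot with and without it, since support comes from one line and results elsewhere are mixed or even reversed. These cells have normal oxygen, and the surfactant disrupts their membranes directly within minutes. The injury does not depend on an energy shortfall.

Percent release will be computed as 100 × (sample − blank)/(maximum − blank). Blanks will contain the corresponding mixture without cells. Maximum wells will be lysed with Triton in that mixture, and comparison with Triton alone will reveal assay interference. Wells without surfactant will establish baseline leakage and confirm that rinsing does little harm.

Technical replicates will be averaged within each passage. Polymers will be compared with vehicle by analysis of variance, with passage as a block and Dunnett's adjustment. Differences will be reported in percentage points with 95% confidence intervals.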